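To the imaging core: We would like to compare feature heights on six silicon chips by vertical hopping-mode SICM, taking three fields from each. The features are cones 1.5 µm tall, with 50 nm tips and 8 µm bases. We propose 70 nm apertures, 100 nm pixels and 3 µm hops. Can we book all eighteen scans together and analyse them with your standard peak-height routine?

Reply: Yes. With a point narrower than the probe, we first ask whether the rest of the object will register, since replicates cannot recover something that never triggers a reading. Slender needles can give a nearly flat vertical scan, probably because walls aligned with the pipette scarcely reduce its current before it nears the substrate.

That requires steep flanks. Your wall angle from vertical is arctan[(8 − 0.05)/(2 × 1.5)], or about 69°, so the surface rises only 21° from the floor. Gentle slopes like these face the descending aperture and are measurable vertically. Even a pixel that just misses the apex lands only a few tens of nanometres lower.

Book the eighteen vertical scans as proposed. We will level each field, measure peak minus floor, and average the three fields to give you one value per chip.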